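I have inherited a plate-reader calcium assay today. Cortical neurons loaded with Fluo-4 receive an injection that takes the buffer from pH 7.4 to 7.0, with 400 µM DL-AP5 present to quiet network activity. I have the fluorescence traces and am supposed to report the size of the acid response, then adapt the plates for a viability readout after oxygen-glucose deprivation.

My signal may be inflated, since L-AP5 in the racemate boosts the acid-sensing channel ASIC1a near pH 7.0 whatever instrument is watching. I will rerun with 50 µM D-AP5, match final well pH within 0.02 units, and check ASIC dependence using 100 ng/mL psalmotoxin-1.

For viability, swapping bottles may not suffice. Otherwise clean blockers can drive glutamate up during deprivation, and glutamate also boosts ASIC1a, worsening death. I need vehicle and D-AP5 wells, each with and without psalmotoxin-1, before interpreting any lack of rescue.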